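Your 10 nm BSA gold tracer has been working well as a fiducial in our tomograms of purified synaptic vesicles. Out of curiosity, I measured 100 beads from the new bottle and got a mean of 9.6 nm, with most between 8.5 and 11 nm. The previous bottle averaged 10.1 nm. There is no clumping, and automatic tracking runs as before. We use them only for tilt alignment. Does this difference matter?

No, that difference doesn't matter for tilt alignment. The software uses the center of each bead, so a 5% change in diameter has no meaningful effect on the fit. A mean of 9.6 nm with most beads between 8.5 and 11 nm is ordinary for nominal 10 nm gold, and half a nanometer could come from lot variation, defocus or where you placed the edge.

Leave the bead diameter at 10 nm in your tracking software and use the same dilution. With no clumping and tracking running as before, the new bottle has passed the checks that count. Note the lot number with your measurement, store it at 4 °C without freezing, and carry on.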